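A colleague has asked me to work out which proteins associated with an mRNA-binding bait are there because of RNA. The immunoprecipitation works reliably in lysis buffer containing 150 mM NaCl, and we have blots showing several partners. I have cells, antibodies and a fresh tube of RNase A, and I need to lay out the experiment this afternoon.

Ordinarily I would add RNase to the lysate and call whatever stays bound RNA-independent, but that assumes the connecting RNA gets cut. In a compact ribonucleoprotein particle it can survive even 100 µg/mL RNase A at this ionic strength. More salt seems to open such particles, so I want it there while the enzyme works.

That means six tubes, with 150, 450 and 600 mM NaCl each tested with and without 100 µg/mL enzyme. I need all three untreated tubes, or I could mistake salt stripping for RNA dependence. I will begin with 30 minutes at 25 °C and measure leftover RNA, since those conditions are only a guess.

After identical pull-downs and washes, I will calculate (partner/bait, digested)/(partner/bait, undigested) for each pair, over roughly four independent runs. I will trust most the saltiest pair whose control still holds the partner. A low value there implicates RNA even if 150 mM showed nothing. Values near one everywhere favor a protein link, particularly if another partner leaves the same tube. Support for this shielding is limited, so my bait may show none.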